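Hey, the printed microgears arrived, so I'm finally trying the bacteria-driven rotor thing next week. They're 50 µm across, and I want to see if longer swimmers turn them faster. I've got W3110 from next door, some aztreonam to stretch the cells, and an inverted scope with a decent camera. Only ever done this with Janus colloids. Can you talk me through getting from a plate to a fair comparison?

Split one culture into different treatment times, then compare at equal biomass and measure swimming speed in each. Check your W3110 on 0.3% soft agar this week, since stocks vary in motility. Ask around for a Δflu derivative too, which lacks the adhesin antigen 43. Cephalexin elongation can make W3110 clump through this adhesin, and aztreonam may do the same, confounding length with stickiness.

1. Grow an overnight from the swimming ring's edge. Dilute 1:100 into tryptone broth and shake at 30 °C.
2. From OD600 about 0.2, stagger additions of aztreonam to give 0, 30 and 60 minutes' exposure at a common harvest time. Pilot 1 to 10 µg/mL, aiming for two to three times normal length.
3. Spin at about 1,500 g and resuspend gently, since flagella shear. Use 10 mM potassium phosphate, pH 7, with 0.1 mM EDTA, 10 mM lactate and 0.002% Tween 20.
4. Try OD 5 to 20 with untreated cells, then fix one density. OD only approximates biomass across lengths, so check counts and cell sizes.
5. Watch treated cells at that density for a full run. If they clump, use Δflu for every length, confirming that it stays dispersed and swims like its parent.
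6. Keep the sample shallow, humidified and open to air, because dense cells exhaust oxygen within minutes.
7. Film about ten gears per condition at matched times after loading. Repeat with three cultures, varying the order.

Plot rotation rate against measured length, both raw and divided by swimming speed. The likeliest snag is gears sticking to the glass, so test that first. BSA coating often helps, or let them settle onto the bottom interface of a hanging drop.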